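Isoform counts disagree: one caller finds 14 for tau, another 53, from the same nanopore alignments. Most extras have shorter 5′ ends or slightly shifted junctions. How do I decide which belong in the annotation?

Start with the isoforms both callers agree on, and require independent evidence for the rest. Shorter 5′ ends usually reflect degraded RNA or incomplete reverse transcription, and small junction shifts are usually alignment errors, so the supported number is probably nearer 14.

Compare the sets by intron chain with gffcompare, then classify them with SQANTI3. Collapse models that are merely truncated versions of longer ones, unless the start has a CAGE peak or a distinct, well supported first exon. Merge junctions within about 10 bases of an established site unless short reads support the exact shift. Inspect three-base acceptor shifts before merging, since these can be real.

For the remaining novel models, a reasonable starting filter is canonical splice sites and at least five full-length reads in each of two biological replicates. Reject 3′ ends beside A-rich genomic stretches, which suggest internal priming.

Check your filters against known biology. In adult human brain, the six classic MAPT combinations of exons 2, 3 and 10 should survive, although 2N forms are scarce. Inclusion of exon 4a or 6 can also be real, and the long 3′ UTR makes truncated reads especially common.

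Finally, requantify against the merged annotation and keep borderline models in a provisional list. Confirm any that affect your conclusions by sequencing an RT-PCR product, or by cap-dependent 5′ RACE for new starts.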